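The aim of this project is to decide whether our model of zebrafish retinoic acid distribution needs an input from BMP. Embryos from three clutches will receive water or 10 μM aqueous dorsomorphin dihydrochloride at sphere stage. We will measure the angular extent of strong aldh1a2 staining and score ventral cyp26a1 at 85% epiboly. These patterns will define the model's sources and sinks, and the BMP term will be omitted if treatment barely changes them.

Only embryos dechorionated before dosing will inform the model. Retained chorions reportedly reduce this treatment's dorsalizing effect greatly, which could make us wrongly omit BMP. Both arms will therefore receive 0.5 mg/mL pronase at about 3 hours until chorions start collapsing, followed by three E3 washes and transfer to agarose-coated dishes. We anticipate moderate dorsalization, and will confirm removal in the records before interpreting any weak response. Because support for this precaution is limited, intact clutchmates given drug or water will be scored separately as a check.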